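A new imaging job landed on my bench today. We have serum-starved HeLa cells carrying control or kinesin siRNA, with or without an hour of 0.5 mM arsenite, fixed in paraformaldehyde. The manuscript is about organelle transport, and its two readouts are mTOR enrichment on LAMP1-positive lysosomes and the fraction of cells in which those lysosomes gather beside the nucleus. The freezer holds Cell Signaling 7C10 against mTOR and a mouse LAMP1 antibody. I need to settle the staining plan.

Arsenite makes me pause, because it induces stress granules, and 7C10 can miss mTOR in them. If I had to map mTOR across the cell, or say whether it enters granules, I would need a granule-detecting antibody on parallel coverslips. But both readouts here concern lysosomes, which hold exactly the pool that 7C10 shows. A second mTOR antibody would contribute to neither measurement. The ordinary co-stain is the right one.

1. I will permeabilize all four groups with Triton, block them, and incubate them with 7C10 and mouse anti-LAMP1 from one master mix. Distinct anti-rabbit and anti-mouse secondaries and a nuclear stain will follow.

2. I will choose fields in the nuclear channel and hold the confocal settings constant. Clustered lysosomes are bright, so I will set the exposure on stressed cells to avoid saturation.

3. I will draw masks from LAMP1 alone. For each cell, enrichment will be the background-corrected mean mTOR intensity in the mask divided by that in the neighboring cytoplasm.

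4. I will define a cluster beside the nucleus before looking at the groups, then score coded images. With control siRNA, I expect clusters in most arsenite-treated cells and a minority of untreated ones. If that contrast is missing, I will check the treatment before interpreting the kinesin result.

5. I will prepare mTOR knockdown coverslips to confirm that our antibody lot gives specific staining. If I want further reassurance, RagA and RagB depletion should disperse the lysosomal signal.

6. I will repeat the experiment with independent cultures and summarize each repeat separately.

In the legend I will call the measurement lysosomal mTOR and keep the conclusions to that pool. I will avoid calling it intact mTORC1, since Raptor can depart while mTOR staining persists. Both primary antibodies are already here, so I can start this afternoon.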